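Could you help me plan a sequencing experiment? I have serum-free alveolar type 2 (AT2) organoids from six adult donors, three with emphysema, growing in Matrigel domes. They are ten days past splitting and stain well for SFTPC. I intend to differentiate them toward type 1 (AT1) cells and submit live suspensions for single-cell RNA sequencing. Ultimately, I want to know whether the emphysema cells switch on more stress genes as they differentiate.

Keep your complete expansion medium, including CHIR99021 and growth factors, and add a LATS inhibitor for seven days, starting with 10 µM TRULI. AGER induction does not need the customary withdrawal of those components, which can leave compact, unhealthy organoids that break apart only with damage. That injury could masquerade as emphysema biology. Digest in TrypLE at 37°C, pipetting and inspecting every four minutes for up to thirty. Expect AT2 cells alongside mostly transitional AGER-positive cells, and compare donors within each state. The viability benefit is unquantified, so pilot live recovery first.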